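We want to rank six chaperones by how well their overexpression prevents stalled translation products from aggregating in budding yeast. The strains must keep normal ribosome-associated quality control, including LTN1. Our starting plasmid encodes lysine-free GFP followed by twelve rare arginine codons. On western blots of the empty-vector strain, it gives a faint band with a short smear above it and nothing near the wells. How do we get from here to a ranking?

A ranking measures lost aggregate signal, so work out what produces that signal.

Ltn1 marks stalled chains for destruction on their lysines. Removing those lysines favours Rqc2's addition of alanine-threonine (CAT) tails, which probably explains your short smear. Visible aggregation, however, plausibly requires plenty of tailed protein. Lysine-free GFP accumulates poorly, perhaps through misfolding, so your baseline may leave the chaperones nothing to reduce.

It follows that the carrier must stay abundant without lysines. Use an HA-tagged Protein A ZZ domain, changing every lysine to arginine with yeast-preferred codons and keeping the tag and junctions lysine-free. Follow it with a hammerhead ribozyme and in-frame GFP, without an intervening stop. Ribosomes then stall at a cleaved end with no poly(A) to encode lysines.

Check that stop-codon controls with and without lysines give similar bands. Clear lysates at 1,000 g for five minutes, boil in SDS, and blot the stack too. Rank chaperones only once the empty-vector strain shows a slow, RQC2-dependent aggregate smear. Keep carrier and ribozyme together, since their separate contributions are unknown.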